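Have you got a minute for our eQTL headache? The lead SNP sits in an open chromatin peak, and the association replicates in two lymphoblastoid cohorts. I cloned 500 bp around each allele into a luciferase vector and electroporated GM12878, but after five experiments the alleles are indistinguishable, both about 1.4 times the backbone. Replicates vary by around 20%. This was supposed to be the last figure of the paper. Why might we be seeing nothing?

At 1.4 times backbone, your fragment is barely active, so a modest allelic difference would disappear into 20% noise. I'd consider three causes, likeliest first:

- The fragment lacks context. Try the whole peak (1 to 2 kb), in both orientations, with the gene's own promoter. Include a known LCL enhancer and Renilla, and aim for fivefold activity before comparing three independent preps per allele.
- A linked variant is causal, which replication doesn't exclude. Fine-map and test the credible set.
- The variant affects splicing or polyadenylation, which your reporter would miss. Check RNA-seq coverage by genotype, including the 3′UTR. If UTR length differs, retest with the gene's promoter and proximal poly(A) site, since the usual strong SV40 site can hide an enhancer's effect on cleavage.

Before recloning, look for allelic imbalance in ATAC-seq reads from heterozygotes, which would support your peak. If the reporter stays flat, CRISPRi could provide your figure, although implicating the SNP itself takes allele editing.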